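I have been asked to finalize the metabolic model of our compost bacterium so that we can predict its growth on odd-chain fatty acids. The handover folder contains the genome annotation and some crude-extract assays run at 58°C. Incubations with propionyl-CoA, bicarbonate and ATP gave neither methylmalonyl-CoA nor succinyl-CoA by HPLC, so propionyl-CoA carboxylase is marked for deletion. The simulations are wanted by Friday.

Every prediction hangs on that deletion, and I can't justify it yet. At 58°C, the extract could hydrolyze methylmalonyl-CoA before it accumulates or reaches the mutase, which would erase both peaks. What I need is free methylmalonate, which those traces cannot show. I'll repeat the incubation with [¹³C]bicarbonate, dry and silylate the samples, and run GC-MS, separating succinate by retention time and subtracting natural M+1. If labeled methylmalonate climbs over ten minutes and requires ATP and propionyl-CoA, the reaction stays. Meanwhile, I'll mark it unresolved and simulate both versions.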